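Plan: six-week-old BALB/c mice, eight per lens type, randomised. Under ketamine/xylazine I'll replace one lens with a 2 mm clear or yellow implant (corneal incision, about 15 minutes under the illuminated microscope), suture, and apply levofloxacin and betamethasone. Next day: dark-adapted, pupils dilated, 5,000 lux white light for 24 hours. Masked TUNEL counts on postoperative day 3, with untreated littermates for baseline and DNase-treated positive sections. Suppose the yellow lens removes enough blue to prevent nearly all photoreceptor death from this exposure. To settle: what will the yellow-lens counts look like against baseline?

The obvious reading is that yellow-lens retinas will look much like baseline. Untreated six-week-old mice are past developmental cell death and should have only an occasional TUNEL-positive photoreceptor. If the filter prevents nearly all death from the exposure, it should leave few extra.

What could undo this is the operation, since the baseline littermates have no surgery. Any photoreceptors killed by lens replacement would be counted on day 3 and look like incomplete protection. For that to matter, surgery would have to cause widespread death in the outer nuclear layer.

The approach is through the cornea, so the retina is not directly handled. The expected inflammation is mainly in the front of the eye and is damped by betamethasone. Corneal haze or irritation could reduce a functional response, but the endpoint here is DNA fragmentation in photoreceptor nuclei. Retinal detachment would kill photoreceptors, but it should be an occasional complication that is recognisable in the sections.

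The microscope deserves a thought because BALB/c retinas are light-sensitive. However, it is on for about 15 minutes, against 24 hours for the test exposure, in animals that have not been deliberately dark-adapted, and ketamine/xylazine anaesthesia tends to reduce light damage. It may add a few labelled cells, but extensive death is unlikely. Both implant groups also share these steps, so surgery would not create a difference between them.

Day 3 falls about a day after the light ends, when light-induced death should label strongly, and the DNase sections will confirm that low counts are not failed staining.

The obvious reading holds. Yellow-lens eyes should have counts at or only slightly above baseline, with sparse positive nuclei in the outer nuclear layer, and far below the counts in clear-lens eyes.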